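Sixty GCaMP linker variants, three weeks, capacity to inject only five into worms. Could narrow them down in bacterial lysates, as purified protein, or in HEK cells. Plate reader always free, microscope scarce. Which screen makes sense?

Screen all sixty in bacterial lysates on the plate reader, then purify the best ten or twelve to choose your five. Linker changes mostly affect brightness and dynamic range, which lysates report well.

- In week one, grow triplicates in deep-well blocks, with parent and empty vector on every plate. Express at about 20 °C to match the worms. Lyse in 30 mM MOPS and 100 mM KCl at pH 7.2, clear, and read at 485/520 nm in 1 mM free calcium and in 10 mM EGTA, both with about 1 mM free magnesium (allow for chelation with MaxChelator). Magnesium at cytosolic levels can brighten calcium-free GCaMP by an amount that may differ between your variants, so omitting it could cost you a good one. Subtract the empty-vector blank and rank on both fold change and saturated brightness, since ratios alone favour nearly dark variants.
- In week two, titrate the purified shortlist at 20 °C, with the same free magnesium, for Kd and brightness per protein. Choose five spanning affinities plausible for your target cells.
- That leaves week three for injections, with the parent as your benchmark. Start cloning the shortlist into the worm vector during week two.

Purifying all sixty adds work for little extra information. HEK cells cost time and report folding at 37 °C, so I'd use them only if your constructs are in a mammalian-only vector, reading ionomycin responses on the plate reader. Save the microscope for the worms.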